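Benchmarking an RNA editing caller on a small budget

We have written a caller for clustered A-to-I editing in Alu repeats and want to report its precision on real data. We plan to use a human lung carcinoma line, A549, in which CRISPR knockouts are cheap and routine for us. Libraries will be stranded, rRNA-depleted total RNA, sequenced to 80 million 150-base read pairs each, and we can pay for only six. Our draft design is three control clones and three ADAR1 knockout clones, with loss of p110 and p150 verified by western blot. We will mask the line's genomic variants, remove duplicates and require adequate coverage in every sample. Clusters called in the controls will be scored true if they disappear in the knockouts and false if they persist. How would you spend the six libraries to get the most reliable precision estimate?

Your scoring rule treats the knockout as a sample with no real editing, so the estimate depends on how close it comes to that. Verifying loss of both p110 and p150 deals with a surviving ADAR1 isoform, but it leaves ADAR2, the other active enzyme. ADAR1 does most Alu editing, yet ADAR2 can act on the same double-stranded structures, though results differ between labs on how much Alu editing it sustains without ADAR1. A real cluster that retains some editing would be scored false, making your caller look worse than it is.

I expect that residue to be small in A549, but small matters when you are measuring errors. If true precision were 98% and just 3% of real clusters persisted, you would report about 95%, more than doubling the apparent error rate. More ADAR1 knockout replicates would only reproduce that bias. ADAR3 has no known catalytic activity, so it can be left alone.

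Most other worries are already covered. Genomic variants are masked, duplicate removal limits amplified PCR errors, and stranded libraries distinguish A-to-G from T-to-C changes. Losing ADAR1 can alter expression, but your coverage requirement stops a silenced transcript from passing as lost editing. Random errors could vanish in the knockouts by chance, although they should rarely form convincing clusters, and three controls will show whether calls recur.

You could split the libraries into two controls, two single knockouts and two double knockouts. That would tell you which enzyme edits what, but precision does not require that answer, and you would lose replication in the comparison that matters. Since knockouts are cheap for you and libraries are scarce, the better investment is a cleaner negative.

I would sequence three control clones and three independent ADAR1/ADAR2 double knockout clones, keeping your filters. Before making libraries, confirm disruption of every ADARB1 allele, which encodes ADAR2, by amplicon sequencing, because the protein may be too scarce for a blank western to mean much. I am confident this makes persistence better evidence of a false call, though less sure how far it will move the number.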